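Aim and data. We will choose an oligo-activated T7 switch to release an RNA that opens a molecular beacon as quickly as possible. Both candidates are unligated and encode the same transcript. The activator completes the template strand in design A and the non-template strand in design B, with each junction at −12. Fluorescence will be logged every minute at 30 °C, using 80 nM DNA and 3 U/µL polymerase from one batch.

Planned analysis. We will analyze the designs separately, because identical promoter sequences transcribe at different rates depending on which strand is nicked. We expect A to approach intact speed and B to take roughly twice as long. Since that ratio has limited support, we will measure onset delay and half-response time against activator-free controls and an intact promoter encoding the same RNA. Overnight endpoints will be excluded because saturation conceals rate differences. Slowness in B will not alone count as failed annealing. If the ranking holds, we will adopt A, whose non-template strand is continuous.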